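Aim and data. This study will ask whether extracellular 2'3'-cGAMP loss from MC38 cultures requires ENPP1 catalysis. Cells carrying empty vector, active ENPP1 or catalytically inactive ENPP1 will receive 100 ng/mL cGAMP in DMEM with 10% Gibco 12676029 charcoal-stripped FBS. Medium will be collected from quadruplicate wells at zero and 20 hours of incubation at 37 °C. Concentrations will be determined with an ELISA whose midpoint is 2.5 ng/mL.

Empty-vector, inactive-enzyme, cell-free and baseline samples will first be assayed at 1:40, the input concentration divided by the assay midpoint. Active-enzyme samples will also be assayed at 1:10 and 1:2. Added cGAMP lasts overnight on MC38 cells in this medium unless they express active ENPP1, so dilutions chosen in anticipation of serum-driven loss could leave both controls unquantifiable.

The serum probably carries little degrading activity, but other lots may differ. Ours will therefore undergo the same incubation beforehand in replicate wells free of cells and inhibitor, beside serum-free wells. Acceptance requires that neither condition decline from baseline by more than replicate variation. A decline confined to serum wells will trigger a change of lot, and a decline in both will trigger a review of handling and the ELISA.

The outcome will be the fraction remaining, calculated as final divided by baseline concentration from in-range, dilution-corrected values. A protective inhibitor would suppress the contrast under study, so with an accepted lot all three groups will be run in serum without one.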